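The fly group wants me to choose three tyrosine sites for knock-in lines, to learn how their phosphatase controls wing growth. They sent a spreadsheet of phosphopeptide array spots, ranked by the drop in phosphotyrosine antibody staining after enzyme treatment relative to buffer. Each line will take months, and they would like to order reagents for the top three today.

Those months depend on phosphate actually coming off. The top three could just be where enzyme sticks and shuts out the antibody; even dead enzyme can produce a longer hit list. Before choosing, I'll ask for a matched dose of catalytic mutant on the array, an anti-enzyme stain, and urea-stripped slides to see whether the signal returns. Spots shared with the mutant need follow-up, as they could be trapped substrates. I'll nominate only sites whose soluble peptides yield dephosphorylated product by HPLC. The flies can then test whether those sites matter.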